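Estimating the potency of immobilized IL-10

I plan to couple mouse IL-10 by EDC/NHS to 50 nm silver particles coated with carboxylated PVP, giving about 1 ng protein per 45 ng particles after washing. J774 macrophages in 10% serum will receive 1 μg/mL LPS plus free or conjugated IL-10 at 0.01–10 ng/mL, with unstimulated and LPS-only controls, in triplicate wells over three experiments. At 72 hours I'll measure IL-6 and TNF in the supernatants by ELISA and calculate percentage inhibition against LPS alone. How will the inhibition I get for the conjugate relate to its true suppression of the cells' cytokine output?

I first want to know how much silver accompanies the protein. At 45 ng per ng of IL-10, the top dose delivers only 0.45 μg/mL. Silver can kill macrophages, and fewer cells would mimic suppression, but coated 50 nm particles in serum generally need several to tens of μg/mL for that. Even allowing for 72 hours of uptake and dissolution, I expect little loss at the top dose and essentially none lower down.

Could the particles adsorb IL-6 and TNF, hiding them from the ELISA? I estimate roughly 0.05 square centimeters of surface per mL at most, enough for around 10 to 20 ng of protein if bare. That could matter in clean buffer, but this surface already carries PVP and IL-10, and milligrams per mL of serum protein compete for what remains. Leftover NHS esters will have hydrolyzed, so I don't expect covalent capture either.

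Carried-over silver might also absorb light or inhibit the detection enzyme. However, the supernatants will usually be diluted, and the plate is washed before enzyme and substrate are added, leaving far too little to matter.

I therefore expect the measured inhibition to track the true suppression of accumulated IL-6 and TNF output closely, without appreciable inflation by the particles. A top-dose particle-only control with LPS, a viability reading and a cytokine spike recovery would confirm that cheaply. Any potency lost through coupling would be a real property of the conjugate, which this assay should report fairly.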